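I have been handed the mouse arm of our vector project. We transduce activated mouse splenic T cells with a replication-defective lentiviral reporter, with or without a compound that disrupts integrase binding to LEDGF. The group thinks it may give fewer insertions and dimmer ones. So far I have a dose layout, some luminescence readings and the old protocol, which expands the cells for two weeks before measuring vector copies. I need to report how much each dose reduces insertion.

I must collect DNA around day 3, before growth reshapes the cultures much. Expressing cells may be outgrown while silent carriers persist, so two weeks could drain copies from my controls and flatten or invert the curve. Mice lack Alu, so I will exclude unintegrated DNA using nested B1-LTR qPCR, normalize to a single-copy gene, and divide treated by vehicle. My worry rests on limited human data, so I will resample around day 7. If day 7 copies divided by day 3 copies rise with dose, the old protocol is biased here.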